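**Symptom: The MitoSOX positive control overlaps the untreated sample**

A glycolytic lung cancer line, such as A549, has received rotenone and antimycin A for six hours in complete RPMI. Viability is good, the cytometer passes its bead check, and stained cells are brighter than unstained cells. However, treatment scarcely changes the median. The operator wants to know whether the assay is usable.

Declaring the assay broken could mean discarding perfectly good reagents. Complete RPMI supplies glucose, which can mask the response to prolonged respiratory inhibition in glycolytic cells. Extra inhibitor is unlikely to overcome this.

**Remedy:** Remove glucose during the drug exposure. Each stress is weak by itself, but together they can raise fluorescence sharply.

Give the monolayer two washes with warm PBS. Replace the medium with a glucose-free formulation containing dialyzed serum, normal cystine and glutamine, 0.5 µM rotenone, and 100 µM antimycin A. Check whether 1–10 µM antimycin suffices. After 4–6 hours, label for 30 minutes with 5 µM MitoSOX, still without glucose, then wash and analyze immediately.

**Verification:** This fix comes from DMEM cultures, is untested in RPMI, and does not match every lab's experience. Compare treated and vehicle wells in the presence and absence of glucose before adopting it.

**Caution:** A549 cells express abundant SLC7A11 and may die within hours of starvation. Include a viability stain and use the earliest time that clearly shifts the living population.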